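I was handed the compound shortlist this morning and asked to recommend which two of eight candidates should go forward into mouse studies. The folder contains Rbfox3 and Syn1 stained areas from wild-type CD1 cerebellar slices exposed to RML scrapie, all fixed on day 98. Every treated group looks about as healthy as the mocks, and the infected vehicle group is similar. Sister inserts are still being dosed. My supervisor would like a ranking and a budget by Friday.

I cannot rank protection when the vehicle slices have lost nothing. I should expect that at day 98, because these cultures keep roughly the animal's pace: prions plateau around eleven weeks, while neurons and synapses measurably decline around twenty. Any shortlist now would reflect noise.

I will budget to maintain the sister inserts for 24 weeks in total, which sound cultures tolerate, and harvest on days 140 and 168. Those dates have little replication behind them, so I will rank on day 168 only if infected vehicle slices fall below age-matched mocks.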